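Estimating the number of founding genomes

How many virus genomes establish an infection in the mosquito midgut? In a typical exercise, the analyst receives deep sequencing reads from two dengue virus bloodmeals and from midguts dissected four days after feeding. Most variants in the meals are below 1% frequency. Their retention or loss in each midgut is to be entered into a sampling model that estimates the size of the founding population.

Variant calls record both real mutations and RNA damage copied into cDNA. Some bloodmeal batches carry excess rare G>U calls, probably from guanine oxidation, although evidence is limited. Their absence from midguts mimics loss and makes founders seem too few.

Before fitting, compare all twelve substitution types across meals and co-sequenced midguts at matched depth, keeping G>U apart from C>A. If only meals show excess G>U, use an unaffected same-stock meal or the stock itself. Otherwise, where neither exists, exclude G>U at the affected frequencies from every sample and compare both fits.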